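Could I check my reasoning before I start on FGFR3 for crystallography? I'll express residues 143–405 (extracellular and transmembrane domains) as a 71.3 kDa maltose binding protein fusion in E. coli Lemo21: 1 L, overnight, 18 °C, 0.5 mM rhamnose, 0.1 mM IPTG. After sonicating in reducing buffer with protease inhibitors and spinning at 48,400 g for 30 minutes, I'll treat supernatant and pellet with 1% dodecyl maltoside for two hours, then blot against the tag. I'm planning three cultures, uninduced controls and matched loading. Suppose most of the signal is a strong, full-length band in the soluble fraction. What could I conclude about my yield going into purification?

Your blot reports tagged chains that stayed in the supernatant, so consider what you would see if none of the receptor had folded. Maltose binding protein is very good at keeping misfolded partners suspended, often as soluble aggregates, and these would give the same strong 71 kDa band after SDS treatment.

That is likely here. Your two immunoglobulin-like domains each normally contain a disulfide, which neither the cytoplasm nor a reducing lysis buffer favours. You also spin before adding detergent, so any transmembrane helix in the supernatant must be shielded somehow, quite plausibly within aggregates. Some could be in small membrane vesicles, which your spin will not fully clear. Dodecyl maltoside can dissolve those vesicles, but is unlikely to refold the receptor.

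You could conclude that full-length fusion is expressed, but the band will probably overstate your crystallisable yield considerably. Before scaling up, purify a little from both detergent-treated fractions and run size exclusion in detergent, watching for material in the void volume. Then check that the receptor stays monodisperse after tag removal, has formed its disulfides and binds FGF1 with heparin. Base your yield on that material, and keep the pellet in case you need oxidative refolding.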